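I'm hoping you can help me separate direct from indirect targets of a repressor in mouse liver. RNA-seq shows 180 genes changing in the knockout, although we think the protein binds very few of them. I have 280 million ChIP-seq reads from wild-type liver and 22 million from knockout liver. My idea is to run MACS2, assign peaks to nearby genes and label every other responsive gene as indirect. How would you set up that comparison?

A ChIP library far deeper than its control can give roughly half as many peaks as random subsets near the control's depth, despite MACS2's built-in scaling. Each lost site could put a direct target in your indirect column, so settle the peak list first.

Take five independently seeded 10% samples of the wild-type reads before deduplication, giving 28 million apiece. Call each against the knockout at q = 0.05. Run all 280 million once as well, and set that result aside if it has fewer peaks. That check matters because the effect is known from just one factor in early MACS2.

Next, look for sites below the cutoff. Estimate fragment length L by cross-correlation and reprocess the samples with `-p 0.001 --scale-to large --nomodel --extsize L`. Keep peaks that consistently clear an irreproducible discovery rate of 0.01 across all pairings. If these differ from the default calls, explore other depths.

Intersect the stable list with your 180 genes and verify binding by ChIP-qPCR in both genotypes. Describe the remainder as having no detected binding, since weak sites may still be missed.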